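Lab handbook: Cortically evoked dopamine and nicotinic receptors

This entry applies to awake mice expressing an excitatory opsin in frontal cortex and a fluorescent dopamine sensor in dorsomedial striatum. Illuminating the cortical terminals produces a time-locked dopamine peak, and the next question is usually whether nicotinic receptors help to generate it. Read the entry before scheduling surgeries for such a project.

Apply mecamylamine at the recording site. This choice matters most, because 10 mg/kg given systemically can miss the nicotinic contribution to an optogenetic response, even when it suppresses sensory-evoked dopamine. Artificial drive may overwhelm a partial block, but that explanation is untested.

1. Implant an optofluid cannula. Its fiber and fluid channel put light, measurement and drug in the same tissue, which a plain fiber cannot do.
2. Make fresh mecamylamine at 2 µg/µL in sterile saline, and filter it to keep particles out of the channel. Use a pump and a 10 µL gas-tight syringe for steady flow.
3. Stimulate every 30 seconds for about 7.5 minutes to establish a reference. With ChrimsonR, start at 625 nm, 5.5 mW and 10 ms per pulse. Include single pulses and 20 Hz trains of three and ten to cover several levels of drive.
4. Infuse at 0.06 µL/min, a slow rate that limits tissue disturbance. Record again after about 10 minutes, or 1.2 µg of drug.
5. Repeat with saline in the same mice on separate, counterbalanced days, since fluid and rundown can also reduce peaks.
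6. Extract the maximum within two seconds of stimulation. If you z-score, pool both recordings, because separate scaling can hide a change.
7. Report 100 × post-infusion peak / baseline peak for each pulse number. Pair drug and saline values by mouse so that each animal serves as its own control.
8. Check that evoked acetylcholine or cholinergic interneuron calcium signals remain. The roughly 10 mM infusate may block NMDA receptors too, and this has not been ruled out.

Expect a bit under half of the peak to persist, possibly through unblocked receptors, midbrain collaterals or muscarinic signaling. Support for these settings is narrow, so pilot them, and do not extend the conclusion to other regions or to spontaneous or reward-driven dopamine.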